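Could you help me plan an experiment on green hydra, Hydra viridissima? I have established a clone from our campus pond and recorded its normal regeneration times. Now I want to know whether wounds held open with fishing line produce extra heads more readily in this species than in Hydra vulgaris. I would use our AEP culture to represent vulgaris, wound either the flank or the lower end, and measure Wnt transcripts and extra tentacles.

Add Basel as your reference, or you could mistake a strain difference for a species difference. Basel and 105 make ectopic heads after impalement, whereas AEP does not. All three raise Wnt transcripts, so base your comparison on tentacles.

1. Take the head and foot off green, Basel and AEP polyps, and immediately run line crosswise through each midcolumn. Leave it for 12 hours. Basel is your positive control.
2. For lower-end heads, thread separate trimmed columns lengthwise for 12 hours, then discard their oral halves. Left attached, the regenerating oral end suppresses the response.
3. Include impaled intact polyps as negative controls, plus trimmed ones from which you pull the line at once.
4. Tally ectopic tentacles per polyp four days after wounding.

Treat this as a pilot. The strain pattern rests on little evidence, all from crosswise wounds, and I cannot say whether these timings suit green hydra. If Basel responds and your clone does not, limit your conclusion to that clone under these conditions.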